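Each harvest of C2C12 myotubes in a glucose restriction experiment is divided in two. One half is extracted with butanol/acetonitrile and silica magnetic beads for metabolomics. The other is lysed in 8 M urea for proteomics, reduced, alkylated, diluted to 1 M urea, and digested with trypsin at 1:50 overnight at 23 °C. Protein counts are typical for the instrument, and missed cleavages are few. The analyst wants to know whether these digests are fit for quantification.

Rejecting these digests because the workflow includes silica beads would waste sound samples. The reason follows from tracing where the peptides come from.

To be identified, a protein must be reached by trypsin and yield peptides that are recovered. The missed-cleavage rate is the number of identified peptides with an uncut site divided by all identified peptides. It therefore says nothing about protein that yielded none.

That blind spot matters when solvent-aggregated protein is digested directly on silica beads. An overnight room-temperature digest can then look the most complete, although heat-stable rapid trypsin at 60 °C for 40–60 minutes tends to reveal roughly a quarter more proteins.

Here, the beads touched only the metabolomics half. The measured peptides came from protein dissolved in urea, so no bead-bound pool is missing from the calculation. The low rate can be read in the ordinary way, as a sign of efficient cutting.

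The analyst should keep the overnight protocol, make the routine checks of sequence coverage and replicate variation, normalize the intensities, and compare the glucose conditions.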